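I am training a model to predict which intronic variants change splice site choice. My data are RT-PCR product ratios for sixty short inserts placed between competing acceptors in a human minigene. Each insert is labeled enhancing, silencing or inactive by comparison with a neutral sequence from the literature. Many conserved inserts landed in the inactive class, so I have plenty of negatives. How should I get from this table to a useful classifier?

Verify the labels first, because they all depend on one sequence. An insert free of exonic enhancers and silencers may still suppress the intron-proximal acceptor through an intronic motif. In that case your negatives include real silencers, and your enhancers include inert inserts. Cross-validation cannot reveal an error that every fold shares.

Scan that sequence, junctions included, against complete conserved intronic motif families and the exonic lists. Do the same for six to nine unrelated controls of matching length, then assay them in triplicate alongside it, as a clean scan cannot guarantee inactivity.

Express results as distal / (distal + proximal). Document and reassign controls that carry a motif and behave as it predicts, but retain unexplained outliers. Relabel your inserts against the remaining average, using a t test at p below 0.01 and weighing effects against variation between controls. Mark silencers as robust if they also exceed the most suppressive retained control.

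Then train with and without the fragile labels. The model will predict reporter behavior, so native genes need separate validation.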